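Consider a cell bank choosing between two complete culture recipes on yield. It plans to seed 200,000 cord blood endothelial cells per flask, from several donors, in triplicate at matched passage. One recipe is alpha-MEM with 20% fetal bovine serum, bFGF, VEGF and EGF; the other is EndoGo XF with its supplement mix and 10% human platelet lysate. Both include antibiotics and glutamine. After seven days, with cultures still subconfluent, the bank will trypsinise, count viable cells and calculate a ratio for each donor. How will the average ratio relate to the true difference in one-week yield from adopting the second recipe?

My first thought is that only the second recipe contains platelet lysate, whose growth factors could supply much or even all of any gain. That would matter if the bank wanted to credit EndoGo itself. But it is choosing between complete recipes, and adopting the second means adopting the lysate too. However large its contribution, it belongs in the difference being measured.

Next I ask whether counting losses really cancel. Cells grown in serum and lysate could differ in attachment, and leftover serum can inhibit trypsin. To create even a 20% apparent advantage, though, one arm would have to lose about a sixth more of its cells. Rinsed, subconfluent endothelial cells normally detach readily, so I would roughly expect a discrepancy of a few percent, and a glance at the harvested flasks would reveal a larger one. Recoverable viable cells are also what the bank actually wants.

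The remaining conditions are well matched. Each donor serves as its own comparison, with equal seeding and passage, and subconfluence means that a full flask is not compressing the difference. Any difference in initial attachment or survival is a legitimate part of yield.

I therefore expect the average ratio to be a fair estimate of the true fold change in one-week viable yield, with no substantial bias in either direction. I would summarise the donor ratios with a geometric mean and attribute the result to the whole recipe, using the serum and lysate lots tested.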